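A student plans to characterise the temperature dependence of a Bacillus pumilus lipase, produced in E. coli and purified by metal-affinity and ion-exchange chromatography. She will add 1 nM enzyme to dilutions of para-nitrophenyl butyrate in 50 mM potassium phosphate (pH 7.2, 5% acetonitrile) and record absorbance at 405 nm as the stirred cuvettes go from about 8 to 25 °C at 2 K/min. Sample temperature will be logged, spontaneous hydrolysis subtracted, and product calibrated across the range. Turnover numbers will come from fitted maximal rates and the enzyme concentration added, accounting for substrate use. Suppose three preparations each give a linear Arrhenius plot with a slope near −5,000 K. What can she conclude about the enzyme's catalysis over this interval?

The slope of ln kcat against 1/T equals −Ea/R, so −5,000 K gives an activation energy of about 42 kJ/mol. Subtracting RT gives an activation enthalpy of about 39 kJ/mol.

These values assume that the amount of active enzyme stays constant during warming. Unfolding or aggregation would depress the later rates, but the ramp lasts only about 8.5 minutes and ends at 25 °C, which is mild for a lipase from a mesophilic Bacillus. Aggregation is also disfavoured at 1 nM. Moreover, thermal inactivation accelerates steeply with temperature and would bend the warm end downwards, whereas all three plots are straight. A constant inactive fraction would shift only the intercept. Enzyme loss is therefore not a reasonable explanation for this slope.

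She can conclude that turnover follows Arrhenius behaviour from 8 to 25 °C, rising about 2.8-fold with an apparent activation energy near 42 kJ/mol. This is consistent with the same step limiting catalysis throughout, with no detectable change in activation enthalpy.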